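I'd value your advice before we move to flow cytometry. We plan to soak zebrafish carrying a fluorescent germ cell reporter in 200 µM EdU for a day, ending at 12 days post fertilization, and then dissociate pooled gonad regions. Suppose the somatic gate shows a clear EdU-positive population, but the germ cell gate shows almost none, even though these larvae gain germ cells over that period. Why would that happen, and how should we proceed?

Labeling in one cell type does not establish that another would label if it were dividing. In these larvae, EdU immersion can leave multiplying germ cells negative while soma labels well, and a cytometer cannot recover label that isn't there. The reason is unsettled. Germ cells may incorporate EdU poorly, or the exposure may stall their replication, so don't count on a higher dose.

Because labs see different outcomes, check yours in intact gonads. Soak about ten wild types from day 10 to 11, with vehicle-only siblings, and stain for EdU, Vasa and phospho-histone H3 (pHH3). Count germ cells in untreated siblings on days 10 and 12.

If germ cells label reliably there, keep EdU and examine your dissociation and gating. If only soma labels while counts rise, stain unexposed, closely age-matched larvae for Vasa and pHH3, using tyramide amplification and a no-primary control. Score germ cells with signal throughout the nucleus, and report that percentage as a relative index alongside whole-gonad counts.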